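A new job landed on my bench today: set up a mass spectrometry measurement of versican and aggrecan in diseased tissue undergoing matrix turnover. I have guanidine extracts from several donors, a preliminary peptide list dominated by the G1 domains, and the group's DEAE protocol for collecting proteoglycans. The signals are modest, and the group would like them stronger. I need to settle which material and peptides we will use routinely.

What will my peptides actually be attached to? The late DEAE peak collects glycosaminoglycan carriers, whereas cleaved G1 without chains comes off sooner. In aneurysmal aorta, enough escapes to overwhelm an overall proteoglycan gain of merely threefold or so. I should therefore plan for G1 getting weaker after the column, and assign total extractable G1 to the unfractionated material.

The evidence is limited and cleavage varies, so I need a pilot. I'll dialyse into 150 mM NaCl at pH 7.5, hold back an aliquot, and collect the flow-through, early peak (about 250–600 mM) and late peak (650–900 mM). After identical deglycosylation and trypsin digestion, I'll load equal peptide amounts, sum intensities in 50-residue bins and plot log2(late/extract) along each protein. A single protein value could look flat while G1 sinks and G3 rises.

For chain-bearing forms, I'll try late-peak G3 alongside G1 and report them separately, remembering that G3 also comes from C-terminal fragments. A blot showing versikine early and large versican late would confirm that the column is working.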